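An immunologist might reasonably suppose that a signal which barely kills alone contributes little to cell death. But in HeLa cells, endosomal detection of double-stranded RNA becomes deadly when another sensor shuts down protein production, draining a death inhibitor. Testing something without its usual accompaniment can understate what it does. Our membrane users face a comparable choice.

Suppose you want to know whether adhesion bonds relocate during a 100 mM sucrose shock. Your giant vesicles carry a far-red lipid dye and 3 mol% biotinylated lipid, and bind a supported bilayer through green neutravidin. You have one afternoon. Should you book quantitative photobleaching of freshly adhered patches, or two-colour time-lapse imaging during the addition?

The first option removes an input present in the real event, so anything depending on that input disappears. Bleaching resembles the lone immune signal, while osmotic pressure supplies the missing partner. Here the partner is a passing force, so you must watch while it acts. A flat recovery curve would wrongly suggest that bonds can only break.

Book the time-lapse. Blisters stretch bonds and expel them intact even where diffusion is undetectable. Expect dark holes, smaller and closer to the edge the more crowded the layer. Start recording before the addition, match holes to lipid domes, and integrate background-subtracted green intensity over the adhered area. A constant total supports relocation, whereas a fall exceeding photobleaching suggests rupture.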